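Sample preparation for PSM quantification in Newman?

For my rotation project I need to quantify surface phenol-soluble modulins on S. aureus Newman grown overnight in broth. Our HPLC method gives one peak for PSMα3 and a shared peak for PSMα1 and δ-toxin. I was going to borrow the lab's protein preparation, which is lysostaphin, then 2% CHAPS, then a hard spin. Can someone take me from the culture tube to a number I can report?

Best answer: Leave out the lysostaphin and wash the cells while they are whole. With this strain and growth condition, your protein preparation gives less of both peaks than a wash does. It releases more proteins overall, so it looks thorough, but calling it "total PSM" would undercount the peptides.

1. Spin 5 ml of culture at 2,300g for 20 minutes and take off the medium.
2. Resuspend the pellet in 300 µl of 6 M guanidine hydrochloride. Your 2% CHAPS is also fine on intact cells. Water and 5 M sodium chloride won't do the job.
3. Vortex for 10 minutes.
4. Spin at 20,400g for 5 minutes and keep the supernatant. These times and volumes work, although they haven't been shown to be the best.
5. Prepare the supernatant for reversed-phase HPLC and run it alongside PSM standards. Keep PSMα1 and δ-toxin as a combined value.
6. Multiply the measured concentration by the extract volume, correct for any dilution or concentration during preparation, and divide by 5 ml to get the amount per millilitre of culture.
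7. Look for breakage by running equal cell equivalents of wash and lysate on SDS-PAGE. Your usual preparation is the right control here. Guanidine ruins the gel, so remove it first by precipitating the proteins with 10% trichloroacetic acid. A sparser wash lane argues against wholesale lysis, though small peptides might still escape.

Don't try to get an intracellular figure by subtracting the wash from the lysate, because the lysate is missing peptide. It might stick to liberated proteins or lipids, or proteases might cut it during digestion. That question is unsettled, and washing gives the better recovery in either case.

A wash may leave some peptide behind, so take the number from step 6 and label it "extractable surface PSM".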